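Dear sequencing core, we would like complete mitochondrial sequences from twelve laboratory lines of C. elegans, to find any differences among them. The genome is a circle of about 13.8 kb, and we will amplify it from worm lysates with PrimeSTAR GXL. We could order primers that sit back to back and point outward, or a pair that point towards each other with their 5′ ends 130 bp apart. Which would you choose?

Thanks for asking before ordering. The choice turns on whether a product contains any copy of its starting sites that was made from the sample. The ends of an amplicon are manufactured DNA, so a site represented only there cannot reveal a difference. With your outward pair, roughly 50 bases would appear identical in all twelve lines, whether or not they were.

We would try the inward pair, although it looks fit only to make a 130 bp fragment. On 8-11 kb circles, GXL also produces a molecule that goes right round and through the starting region again, with little loss of efficiency compared with outward primers. This gives an internal copy of both sites, which should retain any differences. There is no established explanation for its surviving the competition, and your genome exceeds that size range, so a pilot is needed.

Put the two sites in unique sequence, away from the AT-rich region. Test one lysate at several dilutions, with 0.25 U enzyme per 10 µL and 0.25 µM of each primer, for 30 cycles. Begin with two minutes at 68°C and try longer extensions, running the outward pair as a control. On 0.7% agarose, look for a band near 13.9 kb above the small one. If it appears, send us that band purified. We will merge the duplicated ends and determine each primer site from reads that continue beyond its 5′ end.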